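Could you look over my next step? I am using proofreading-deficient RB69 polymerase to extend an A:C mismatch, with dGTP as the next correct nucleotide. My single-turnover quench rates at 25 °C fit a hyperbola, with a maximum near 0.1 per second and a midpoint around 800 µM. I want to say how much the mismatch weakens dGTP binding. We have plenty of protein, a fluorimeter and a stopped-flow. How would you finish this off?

I would first find out whether binding really is half complete at 800 µM. Slow chemistry suggests so, yet such a midpoint can lie fourfold to over tenfold above the net Kd. A second dGTP might bind feebly and promote incorporation while leaving your curve looking perfect. That idea rests on modelling of a single enzyme and mismatch, so treat it as something to test.

1. Prepare enzyme with a fluorescent probe on its fingers, and confirm normal speed and accuracy. Combine it with excess DNA whose mismatched primer ends in a dideoxy residue. Avoid nonhydrolyzable nucleotides, which may mimic dGTP badly.

2. Titrate at equilibrium from about 1 µM, adjust for dilution and inner-filter absorption, and extract the net Kd. This is your most important missing measurement.

3. Record stopped-flow binding from roughly 20 µM to 5 mM without letting free magnesium change. Use kobs = kclose[dGTP]/(Kground + [dGTP]) + kopen to get the ground-state Kd and the closing and opening rates.

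4. Mix the dGTP-bound complex with excess unlabelled polymerase on extendable DNA. Release should match kopen, and your titration should match Kground/(1 + kclose/kopen).

5. Redo the stopped-flow series with the 3′-OH primer through to completion, alongside matched quench reactions. Don't skip this, because the dideoxy end may account for some of the difference.

6. Fit the raw datasets globally by numerical integration, linking constants across primers only when justified. More equilibrated conformations will not by themselves resolve a lasting gap, so try a dGTP-activated branch if simpler schemes fail. Examine confidence contours for every parameter.

7. If you keep that branch, compute its share of product at cellular and millimolar dGTP.

Publish the ground-state Kd, net Kd and kinetic midpoint individually, identifying the primers. Your matched-primer reference needs its own binding measurement too, since Km and Kd are expected to differ when chemistry beats release.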